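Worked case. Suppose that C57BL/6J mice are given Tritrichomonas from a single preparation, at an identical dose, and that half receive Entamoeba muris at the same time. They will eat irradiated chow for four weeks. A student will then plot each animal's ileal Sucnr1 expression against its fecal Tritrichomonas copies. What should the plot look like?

Unequal inocula would be the natural worry, but the shared preparation and dose remove it.

Notice that the horizontal axis describes export from a population, whereas the host responds to the population that it houses. When export varies for reasons of its own, a real relationship between abundance and response can vanish from the graph.

Fecal copies probably reflect shedding in this way. Expect little correlation, with the co-infected mice tending to lie lower across a similar range of copies. The student might wrongly infer that protist numbers are irrelevant.

The informative axis is cecal burden, which can fall during co-infection while fecal copies do not, and which does track tuft transcripts. Ileal qPCR is too inconsistent for the purpose, and cecal succinate may stay high regardless of the weaker response. The student should quantify ribosomal DNA in about 150 mg of each mouse's cecal contents and redraw the plot before considering metabolism or suppression. If low expression accompanies low cecal copies, it should be reported as an association.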